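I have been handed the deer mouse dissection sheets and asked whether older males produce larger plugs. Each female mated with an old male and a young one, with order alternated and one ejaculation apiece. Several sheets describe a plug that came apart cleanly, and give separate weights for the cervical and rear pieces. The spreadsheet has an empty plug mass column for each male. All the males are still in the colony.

I can't fill those columns by position. In bank voles, the cervical piece can contain both males' material, so this would overcredit the first male and shortchange the second. Evidence is thin, and checking deer mice would take isotope labelling, but weighing certainly won't settle it.

I'll keep the piece weights and totals, mark both males' masses missing for these suspect plugs, and report how many I exclude. For the age comparison, I'll rest each male for at least a week, mate him as a female's only partner, and weigh that plug.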